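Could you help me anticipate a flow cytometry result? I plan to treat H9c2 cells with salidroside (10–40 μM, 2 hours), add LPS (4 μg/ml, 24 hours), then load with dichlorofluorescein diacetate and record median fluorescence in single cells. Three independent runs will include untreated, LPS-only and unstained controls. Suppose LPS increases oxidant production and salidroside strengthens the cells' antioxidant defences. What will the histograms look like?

Your cells meet salidroside for two hours, then spend a day responding to LPS before seeing any dye. Could salidroside injure them, so that they look dim merely because they leak dye or cleave it poorly? That would require substantial damage, which is unlikely from this well-tolerated glycoside at 10–40 μM. Badly injured cells also tend to wash away or leave the scatter gate, and a few stragglers would barely move the median.

During loading, the cells remove the acetate groups and oxidise the trapped probe, assuming you use the usual reduced form, DCFH-DA. They are then washed, detached and kept waiting. Could they lose their LPS response meanwhile? A day's changes in oxidant production and antioxidant enzymes should outlast this handling, and dye already oxidised stays fluorescent. Leakage should be modest if you keep them cold and dark and read promptly.

Expect broad, overlapping, mostly single peaks on a logarithmic axis. Unstained cells will sit furthest left, untreated stained cells clearly to their right, and LPS-only cells furthest right. Salidroside should shift the LPS peak back towards the untreated position, probably most at 40 μM and without reaching baseline. The medians will follow that order, reflecting lower overall oxidant activity with salidroside.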